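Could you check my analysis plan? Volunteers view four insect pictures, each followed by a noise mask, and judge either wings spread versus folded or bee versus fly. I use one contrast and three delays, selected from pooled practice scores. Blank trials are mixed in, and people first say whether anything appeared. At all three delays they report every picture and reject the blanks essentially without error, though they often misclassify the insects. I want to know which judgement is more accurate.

Keep your settings and compare the tasks directly. I would worry if certain pictures sometimes disappeared altogether and shared a label, because volunteers could then use "I saw nothing" to choose that label. Your volunteers detect every picture at every delay you analyse, so that route is closed and adjusting detection would add nothing.

Calculate accuracy per person, task and delay, then estimate the paired task differences with confidence intervals. Describe the outcome as a difference in discriminating these pictures, bearing in mind that wing posture and insect type depend on different details.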